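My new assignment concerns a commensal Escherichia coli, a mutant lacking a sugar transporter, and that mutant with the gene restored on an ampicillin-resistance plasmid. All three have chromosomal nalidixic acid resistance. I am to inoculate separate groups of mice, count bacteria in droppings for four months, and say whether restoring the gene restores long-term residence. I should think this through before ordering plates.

Suppose the restored strain disappears from droppings. I would be tempted to call that failed rescue, but I would only have measured shedding. With derivatives of one Klebsiella pneumoniae strain in streptomycin-pretreated male mice, a complemented mutant missing from feces can match wild type internally, at around 10 to 100 times the nominal fecal detection limit. For our E. coli, that remains a possibility to test.

So all mice stay until month four. At necropsy I will weigh, dilute and plate contents from proximal intestine, ileum, cecum and colon separately, alongside fresh droppings. Uninoculated mice and mice still shedding will be my controls, and I will verify colonies by PCR.

The plasmid needs attention too, since losing it would look like clearance on ampicillin. Samples therefore also go on nalidixic acid.

My table needs each segment's load, detection limit and proportion of positive animals, with wholly blank mice listed as undetected at those sites and limits. I will judge rescue three times over: for shedding duration, for gut load and for location.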